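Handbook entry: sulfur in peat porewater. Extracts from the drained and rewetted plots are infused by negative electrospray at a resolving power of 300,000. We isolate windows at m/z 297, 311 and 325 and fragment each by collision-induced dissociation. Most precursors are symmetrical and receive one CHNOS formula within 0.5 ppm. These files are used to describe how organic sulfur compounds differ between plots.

Audit the formulas first. Ions about 1 mDa apart merge here, so a tidy CHOS peak can conceal P, Cl or F compounds.

1. Recalibrate on CO₂ and H₂O losses. Keep unassigned fragments, since they may contain omitted elements.
2. Load a broad negative-mode reference loss list, including P, Cl and F losses, because unlisted elements cannot match.
3. Within each window, match every singly charged pair's measured precursor-minus-product difference, starting at ±0.2 mDa.
4. Sort matches into those fitting and those contradicting each formula **before subformula filtering**. This matters most, because the filter deletes the contradictions.
5. Try decoy losses and other tolerances, because crowded spectra produce coincidences.
6. Where P, Cl or F losses recur above chance, flag the peak and reassign with those elements. Matches are only suggestive, so seek higher resolution or ³⁷Cl (+1.9970 Da, about 32% per atom). Finding ³⁴S does not exclude a second ion.
7. Compare consistent precursors between plots by their proportions of matched compound classes. Choose similar intensities, since stronger peaks collect more matches.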